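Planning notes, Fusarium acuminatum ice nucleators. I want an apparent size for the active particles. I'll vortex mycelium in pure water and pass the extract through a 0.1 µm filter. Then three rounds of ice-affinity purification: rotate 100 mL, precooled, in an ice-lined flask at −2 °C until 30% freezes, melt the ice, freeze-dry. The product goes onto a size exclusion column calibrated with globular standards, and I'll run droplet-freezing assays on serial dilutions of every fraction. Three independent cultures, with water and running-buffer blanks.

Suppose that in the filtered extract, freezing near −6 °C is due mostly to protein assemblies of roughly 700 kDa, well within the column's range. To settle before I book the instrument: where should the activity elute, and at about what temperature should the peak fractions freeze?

The main activity should elute at an apparent size of roughly 700 kDa, close to the thyroglobulin standard (669 kDa), and the peak fractions should freeze near −6 °C.

Assemblies of that mass are roughly 12–20 nm across if reasonably compact, so they pass the filter easily. Ice-affinity purification should retain them because they bind ice, and −2 °C is too warm for them to nucleate the bulk liquid.

Could freezing and drying break them up? That would give later elution and colder freezing, but Fusarium nucleators are robust proteins that tolerate freezing and drying well, so substantial conversion is unlikely. Partial losses mainly reduce the number of nucleators, while the size of each surviving assembly sets its freezing temperature. Peak fractions should still contain many per droplet. A running buffer with about 150 mM salt would lower freezing by only roughly half a degree.

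Book the column. Locate the peak from the dilution series, as nucleators per millilitre active near −6 °C, since neighbouring undiluted fractions may all freeze at similar temperatures.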